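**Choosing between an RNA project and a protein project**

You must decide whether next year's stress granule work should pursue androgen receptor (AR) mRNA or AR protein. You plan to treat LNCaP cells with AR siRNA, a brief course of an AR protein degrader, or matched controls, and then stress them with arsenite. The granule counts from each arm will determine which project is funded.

**Check first.** The decision needs an assay that can reveal the siRNA effect. That effect is a delay, which fades by 75 minutes and disappears above about 100 µM arsenite. High-dose or late counts could make you abandon both projects.

**Procedure.** Pretreat every arm with enzalutamide for 24 hours, starting from 10 µM, then add 20 µM arsenite. Fix at 30, 60 and 75 minutes and stain for G3BP1 with YTHDF3. Use vehicle and single treatments to verify that only the combination induces granules in controls, and keep high-dose arsenite as a positive control. Confirm any lag with an independent siRNA, and check that major granule protein levels are unchanged. In the degrader arm, verify that the protein is lost and the mRNA persists, and score the same early times.

**Interpretation.** Removing nearly all AR protein for a few hours does not reduce granule formation. The mRNA might support assembly, but the delay rests on one siRNA and could reflect off-target effects or prolonged AR loss.

**Decision.** Commit to neither project until the delay is confirmed. If it is, and the degrader has no effect, fund the RNA work only as a test of a hypothesis.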